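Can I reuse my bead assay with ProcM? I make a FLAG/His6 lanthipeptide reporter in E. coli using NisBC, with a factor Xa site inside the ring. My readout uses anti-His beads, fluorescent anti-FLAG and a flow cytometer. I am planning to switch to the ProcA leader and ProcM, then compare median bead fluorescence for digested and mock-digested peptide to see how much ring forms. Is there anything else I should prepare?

Keep the beads, but replace FLAG with HA in the construct and buy fluorescent anti-HA. With ProcM, the FLAG reporter yields no resistant product even with the right leader. That happens during production, so reading it on a cytometer will not help. HA gives detectable resistance, though you should not expect every molecule to cyclize.

Check for a strong undigested signal, subtract blank-bead fluorescence, and calculate 100 times the digested median over the mock-digested median. Run the HA/His6 version with and without ProcM, and take the excess resistance as your evidence of a ring.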